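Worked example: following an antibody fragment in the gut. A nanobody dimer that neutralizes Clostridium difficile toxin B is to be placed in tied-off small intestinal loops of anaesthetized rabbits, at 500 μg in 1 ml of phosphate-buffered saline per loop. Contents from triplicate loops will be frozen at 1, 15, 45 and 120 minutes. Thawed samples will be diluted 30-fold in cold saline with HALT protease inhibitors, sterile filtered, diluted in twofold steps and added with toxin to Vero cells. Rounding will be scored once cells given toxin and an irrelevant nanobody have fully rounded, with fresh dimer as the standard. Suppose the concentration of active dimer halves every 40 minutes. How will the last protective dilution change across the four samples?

The last protective dilution will fall about eightfold, or three twofold steps, over the experiment. Relative to the 1-minute sample, it will be unchanged or one step lower at 15 minutes, about one step lower at 45 minutes, and about three steps lower at 120 minutes.

Protection ends at a roughly fixed concentration of active dimer, so each halving costs one step. The fractions remaining are about 98%, 77%, 46% and 12.5%, corresponding to losses of 0, 0.4, 1.1 and 3 steps.

Could carried-over gut contents protect the cells themselves, perhaps by digesting the toxin? They would have to do so at the endpoint dilution. For a dimer of roughly 30 kDa, even the last sample contains about 70 nM after the 30-fold dilution, whereas toxin B rounds Vero cells at picomolar levels or below. A good neutralizer should therefore titrate several steps further, leaving the filtered, inhibitor-treated gut fluid diluted hundreds of times or more. That is very unlikely to mimic protection, so the endpoints will track surviving dimer.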